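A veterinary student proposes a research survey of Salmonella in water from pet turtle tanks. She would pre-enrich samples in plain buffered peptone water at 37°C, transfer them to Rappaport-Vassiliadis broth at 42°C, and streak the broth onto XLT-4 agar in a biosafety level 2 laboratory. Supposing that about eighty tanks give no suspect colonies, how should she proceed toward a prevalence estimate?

**Why question those negatives?** In southeastern US creek swabs pre-enriched with novobiocin at 42°C, selective broths at 37°C can lose a fifth of positives or more. Whether her workflow also undercounts is unsettled.

**How can she check?** She should streak 30–60 broth-negative pre-enrichments directly onto XLT-4, alongside identically stored blank and Salmonella-spiked controls. After 24–48 hours at 37°C, she confirms purified suspects with antiserum.

**What follows?** A failed control means repeating. If no sample confirms, she keeps her workflow, testing more if positives are rare. If any confirms, she checks broth temperatures and media lots and keeps the direct plate.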